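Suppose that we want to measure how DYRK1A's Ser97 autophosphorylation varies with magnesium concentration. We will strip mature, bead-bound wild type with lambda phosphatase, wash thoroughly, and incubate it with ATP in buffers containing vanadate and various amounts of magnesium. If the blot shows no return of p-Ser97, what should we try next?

Leftover phosphatase is the natural suspect, but the washes and vanadate make it unlikely.

The design assumes that removing a modification restores the state in which it was made. For a reaction confined to folding, it does not. Arresting the protein earlier is more promising, although a general arrest may also block the reaction's prerequisites.

Both obstacles arise here. Mature DYRK1A does not appreciably rephosphorylate Ser97. Wild type expressed in the cold is also unresponsive, possibly because it lacks a preceding activation-loop tyrosine phosphorylation. Widening the magnesium range on either preparation would waste protein and might suggest that no concentration is suitable.

The next preparation should be the phosphomimetic Y319E or Y319D, expressed in E. coli for 24 hours at about 6 °C. Tyr321 is no alternative, as its acidic mutants aggregate. Purify cold, without stripping. Establish a gain with 5 mM MgCl₂ and 100 µM ATP over two hours at 37 °C, and then vary the magnesium.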